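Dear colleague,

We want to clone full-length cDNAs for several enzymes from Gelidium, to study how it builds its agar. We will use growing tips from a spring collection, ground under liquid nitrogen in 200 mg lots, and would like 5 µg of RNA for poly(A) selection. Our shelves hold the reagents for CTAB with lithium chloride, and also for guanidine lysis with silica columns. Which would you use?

Thanks for the details. You are weighing a many-step cleanup against a short one for a product that must stay whole. Time spent removing impurities is also time in which enzymes can cut, and precipitation never returns everything. The longer route wins only when those impurities would do still more harm.

In Gelidium they probably wouldn't, as reds seem to carry fewer interfering compounds than browns. With CTAB you are likely to miss your 5 µg, and any broken messages will lose their 5′ ends during poly(A) selection, leaving you with truncated clones.

Use the columns. For agar producers they return about fourfold more RNA or better, and it tends to be more intact. Save CTAB for phenolic-rich browns, since agar alone doesn't call for it.

Vortex the frozen powder for a minute in 0.5 mL of 8 M guanidine hydrochloride with 20 mM each of MES and EDTA. Spin for five minutes at 15,000 g, mix the supernatant with one volume of absolute ethanol, and load. Wash once with 400 µL of 3 M sodium acetate and twice with 500 µL of 70% ethanol. Spin dry, elute in 20 µL of water, and clone from preps whose 28S/18S ratio reaches 1.0.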